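Dear student,

A protein's functions share parts, so removing one often removes another. In one membrane protease, the residues that cut substrates also help hold and protect an uncut partner. Mutating them ends both activities, and the partner's decline gets wrongly blamed on the lack of cutting.

Similarly, swapping domains in the fly guidance receptor Robo3, in the hope of preventing its cleavage, abolishes binding to a protein that raises its surface levels. Cleavage actually continues, yet weak signalling could be taken as proof that cleavage matters.

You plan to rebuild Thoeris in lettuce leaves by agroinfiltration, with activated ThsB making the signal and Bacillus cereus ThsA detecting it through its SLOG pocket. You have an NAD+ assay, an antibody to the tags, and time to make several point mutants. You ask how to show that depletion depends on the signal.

The inviting target is the pocket, but like those protease residues and receptor domains, it may serve twice. The SLOG domain seems also to inhibit the NADase: in Nicotiana benthamiana, several pocket substitutions raise activity, and R371A kills by itself. In lettuce this is only a suspicion, but such a control would make depletion look independent of signal.

Leave ThsA intact, then, and compare active ThsB with its catalytic-glutamate mutant, at a dose where ThsB alone does nothing. Include catalytically dead ThsA N112A. If you also make a pocket mutant, treat it as possibly autoactive until you have compared it with unstimulated wild type in lettuce, at similar protein levels. Accept it only if it depletes no more NAD+ and ignores active ThsB.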